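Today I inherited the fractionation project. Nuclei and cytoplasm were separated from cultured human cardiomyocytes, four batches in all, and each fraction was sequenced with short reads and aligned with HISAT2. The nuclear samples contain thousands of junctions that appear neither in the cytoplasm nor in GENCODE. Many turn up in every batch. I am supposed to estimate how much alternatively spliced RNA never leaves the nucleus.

What else distinguishes these fractions? Nuclear RNA is full of introns, and introns are full of Alu copies. If editing or a variant makes an unspliced Alu read mismatch its source, HISAT2 may place half of it on a neighboring copy and report a splice. That alone could give me a nuclear excess. Agreement between batches is no comfort, since they share a genome, and canonical motifs and long overhangs can occur in these alignments too.

So I need to test the genomic sequence. I'll put each BAM through EASTR, which looks for similarity between the windows surrounding the donor and acceptor, then counts genomic matches to the similar segments and to the joined exon ends. I'll drop the alignments behind flagged junctions and screen the annotation as well. Masking all Alus would be too blunt, because some really are spliced.

Then I'll tabulate the flagged fraction in each compartment and count distinct junctions afresh, since the percentage of alignments lost cannot tell me that number. Whatever excess survives is a candidate for nuclear retention, though still unproven.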